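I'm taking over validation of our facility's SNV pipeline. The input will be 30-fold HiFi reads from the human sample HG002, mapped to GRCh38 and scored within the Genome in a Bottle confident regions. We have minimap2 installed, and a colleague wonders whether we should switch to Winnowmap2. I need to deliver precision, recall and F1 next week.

The essential step is to map with minimap2 and score inside the supplied confident regions, making sure that the truth files are the GRCh38 versions.

I'd be warier with something like one maize line mapped against another. There, reads from sequence lacking a one-to-one reference counterpart end up in trusted regions and generate false calls, which justifies simulating reads and filtering them by origin. HG002 is a diploid human sample, and ordinary mapping and masking work well for human SNVs. Winnowmap2 performs about the same on such data, so I have no reason to switch.

I'll use pbmm2 parameters for the alignment and run GATK HaplotypeCaller at ploidy two, dropping SNVs whose quality by depth is below 2. RTG vcfeval will compare the remainder with the benchmark calls. From its precision P and recall R, I get F1 = 2PR/(P+R).

I'll tell my colleague that we're keeping minimap2, run the standard pipeline, and report those three figures as our SNV performance in the confident regions.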